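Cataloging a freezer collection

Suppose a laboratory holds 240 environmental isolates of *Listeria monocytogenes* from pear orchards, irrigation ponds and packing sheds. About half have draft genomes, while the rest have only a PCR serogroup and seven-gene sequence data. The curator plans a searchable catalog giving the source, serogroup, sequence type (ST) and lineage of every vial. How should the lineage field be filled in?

Lineage describes ancestry and is best read from a tree. A familiar shortcut converts serogroups IIb and IVb to lineage I, and IIa and IIc to lineage II. However, ORF2819, the marker that produces a IIb call, also occurs outside lineage I. ST1512 carries it and types as IIb from its genome, yet belongs to lineage III. The shortcut files such strains under the wrong lineage, and retyping merely finds the same marker again. This happens in apple packinghouses, and it is reasonable to suspect it in pear isolates and PCR results too.

For isolates with genomes, proceed as follows.

1. Call alleles by core-genome multilocus sequence typing, for example with the 1,827-gene scheme.
2. Process references from all four lineages in the same way, so that the branches can be identified.
3. Count the allele differences between each pair of genomes and build a neighbor-joining tree.
4. Give each isolate the lineage of its branch, even where the serogroup suggests another. This is the step that corrects the catalog.
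5. Store the marker pattern in its own field, without converting it to an antigenic serotype.

For the other vials, a sensible first try is a tree of the seven concatenated gene sequences. Test it with the same references and the public ST1512 sequences. If ST1512 falls in lineage III, add one isolate of each IIb ST. If it falls elsewhere, or branch support is weak, sequence the genomes of those representatives.

When time is short, one bet is to begin with novel STs and singletons, which differ from every known ST at two or more of the seven loci. Being new does not itself make an isolate lineage III.

The curator should fill the field from the trees and enter "unconfirmed" for every IIb vial still awaiting placement.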